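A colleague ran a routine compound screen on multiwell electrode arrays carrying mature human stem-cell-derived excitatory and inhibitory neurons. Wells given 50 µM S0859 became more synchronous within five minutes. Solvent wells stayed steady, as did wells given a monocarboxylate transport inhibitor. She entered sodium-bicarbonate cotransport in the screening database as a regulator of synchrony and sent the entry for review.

Relabel the hit as an S0859 effect, with GABA-A and transporter inhibition unresolved. This dose can silence GABA-A responses while excitation continues, and neither control excludes that. Evidence is limited, so patch sister cultures in tetrodotoxin and measure isoguvacine responses at several voltages before, during and after exposure. If slope conductance falls beyond vehicle rundown, add array wells with gabazine matched to that loss. Similar synchrony would make disinhibition a sufficient explanation. Restore the original label only if transporter knockdown reproduces the effect with GABA-A conductance preserved.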